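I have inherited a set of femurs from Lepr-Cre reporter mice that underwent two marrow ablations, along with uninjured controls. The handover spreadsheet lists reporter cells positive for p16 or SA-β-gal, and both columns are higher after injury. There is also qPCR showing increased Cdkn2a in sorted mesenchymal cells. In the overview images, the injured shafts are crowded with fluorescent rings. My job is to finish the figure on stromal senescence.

The rings catch my attention first. They are probably adipocytes that arose from labeled stroma and kept the reporter. A nucleus pressed against one of those rings could easily have entered the spreadsheet as stromal, so much of this increase may belong to fat.

Can I lean on the qPCR? No, because mature fat cells mostly break or float away during preparation. The tube and the slide hold different populations.

I need to recount with perilipin and LepR alongside each marker, stepping through z-stacks to decide ownership. I will keep separate columns for adipocytes, LepR-positive stroma without perilipin, and remaining reporter cells. Each mouse gets a total and a positive count per marrow area in every column. Dividing positives by all positive reporter cells tells me who carries the signal. Dividing by the column's own total tells me how often that type stains. I will compare totals and rates with controls by sex, since females may accumulate more fat.

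Unless the stromal rate rises, the figure needs another title. For now I will write "increased senescence-associated markers in Lepr-lineage cells, probably mainly adipocytes."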